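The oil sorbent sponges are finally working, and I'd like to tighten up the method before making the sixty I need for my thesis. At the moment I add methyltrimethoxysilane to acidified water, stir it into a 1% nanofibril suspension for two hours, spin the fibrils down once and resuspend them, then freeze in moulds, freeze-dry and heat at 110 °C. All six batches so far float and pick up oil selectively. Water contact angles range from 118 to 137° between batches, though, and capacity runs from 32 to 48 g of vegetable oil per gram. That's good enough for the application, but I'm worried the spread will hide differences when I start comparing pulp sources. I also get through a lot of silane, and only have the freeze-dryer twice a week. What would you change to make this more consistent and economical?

I'd drop the centrifuge step and use less silane. Much of it is still dissolved when you spin, so you probably discard a large, variable share. Resuspension can also change the solids content, and hence sponge density and capacity.

1. Use one dryer run to compare your current method with unspun batches at a half, a quarter and a tenth of your usual dose. Take the lowest that stays water-repellent on a cut face, as excess adds weight and lowers capacity.
2. Standardise hydrolysis, for example at pH 4 for 30 minutes, and keep the two-hour stir and cure time fixed.
3. Measure each stock's dry content, fill moulds by mass and freeze identically, since freezing sets pore structure.
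4. Weigh and measure your existing sponges. If the denser ones absorb less, concentrate on solids content and shrinkage. Otherwise, check freezing and oil drainage time.
5. Average five drops per sponge, because roughness alone can shift contact angles by 10°.

If unspun sponges turn brittle, restore the spin and resuspend to a fixed total mass.

Stockpile sealed, frozen moulds so that every dryer run is full. For the sixty, make at least three independent batches per pulp and include every pulp in each run, so that drying differences cannot pass for pulp effects.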